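A gene editor would naturally assume that protein lost after installing a stop signal reflects successful editing. Yet merely directing the DNA-nicking enzyme to the gene can lower protein, for unknown reasons. A control aimed nowhere misses this, and editing is overestimated.

Fly biologists meet something similar. Overproducing a protein in clock cells can shift activity between day and night, but so can unrelated proteins, possibly by burdening the cells. In both fields, the intervention does more than its advertised job.

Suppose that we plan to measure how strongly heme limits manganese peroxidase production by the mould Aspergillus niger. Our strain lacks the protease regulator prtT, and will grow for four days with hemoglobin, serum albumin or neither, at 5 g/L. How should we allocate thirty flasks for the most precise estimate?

Replication cannot separate a specific action from the general effects that accompany it, and the total gets attributed to the former. Heme corresponds to the edit, and hemoglobin's protein to the machinery that brings it. Extra flasks could simply sharpen an overestimate.

Albumin offers little protection, because it reproduces only a fraction of hemoglobin's boost. Heme-free soy protein or skim milk, at 5–7.5 g/L, can reproduce all of it, even without prtT, while hemin, a free form of heme, may do nothing. Published experience is mixed, so check. Give five flasks each to no supplement, hemoglobin, soy, milk, fresh hemin, and soy plus hemin, matching protein doses. Judge heme limitation by what hemin adds.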